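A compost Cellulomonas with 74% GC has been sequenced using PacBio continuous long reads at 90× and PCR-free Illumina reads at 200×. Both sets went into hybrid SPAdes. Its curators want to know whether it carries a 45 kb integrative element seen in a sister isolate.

Short-read sequencing can undersample GC-extreme stretches, however high the mean depth. Undersampled stretches become graph gaps. SPAdes mainly uses long reads to resolve that graph, so it can inherit those gaps with PacBio just as with nanopore.

It follows that the long reads need their own assembly. Build one, polish it with Illumina reads, and align its nucleotides against the hybrid. Declare the element absent only if that assembly lacks it and raw long reads mapped to the sister isolate agree. Because laboratories see differing outcomes, use the alignment to test whether anything was dropped here.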